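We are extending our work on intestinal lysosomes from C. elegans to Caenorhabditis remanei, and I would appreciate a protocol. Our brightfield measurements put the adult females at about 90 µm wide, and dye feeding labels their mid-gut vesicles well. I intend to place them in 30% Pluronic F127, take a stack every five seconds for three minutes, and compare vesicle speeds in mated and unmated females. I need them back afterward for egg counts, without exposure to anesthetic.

A quick analysis would probably report the females' crawling as vesicle transport, and a difference in restlessness could look like an effect of mating. Adult C. elegans cover some 120 µm every five seconds in this gel, and about 24 µm when lightly held with 40 µm spacers. They reach 1–2 µm only with 30 µm spacers, at half their normal thickness or a little less, where friction from the glass adds enough restraint.

Scale that gap to your females. Compression equals 1 − (bead diameter / uncompressed body diameter), so a target of 0.5–0.6 calls for beads 0.4–0.5 times their width, or 36–45 µm. Start with 40 µm, which gives these thicker animals 0.56. Both the scaling and the change of species are extrapolations, and labs report mixed results even in C. elegans, so run a pilot slide.

1. Prepare 30% w/v F127 in cold water with uniform polystyrene beads, and refrigerate it at 4°C.
2. Place roughly ten females in 10 µL of buffer on a slide.
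3. Surround the drop with cold mixture and coat a coverslip. Allow two minutes for the whole assembly, because gelling begins near 12°C.
4. Invert the coverslip onto the worms and press out the buffer until the glass sits on a bead monolayer. Leave it to set at room temperature.
5. Follow the vulva in several animals at five-second intervals. If it shifts tens of microns, check the seating and try 36 µm beads. Stay well short of 0.75 compression, which ruptures C. elegans adults.
6. Record within ten minutes, a duration C. elegans tolerates well. Register the stacks before tracking vesicles, since the gut can still shift a few microns.
7. Remove the coverslip, dissolve the gel in buffer, and plate the females. Compare their thrashing and egg counts with those of females never mounted.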